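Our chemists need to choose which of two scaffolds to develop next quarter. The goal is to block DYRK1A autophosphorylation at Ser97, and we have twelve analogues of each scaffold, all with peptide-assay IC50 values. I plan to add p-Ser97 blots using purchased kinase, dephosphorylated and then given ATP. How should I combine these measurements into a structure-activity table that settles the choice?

Base the choice on Ser97 potency, but change the enzyme first. Ser97 reacts during folding, so your stripped mature kinase will give essentially no signal to inhibit. Peptide values cannot fill the gap, since they can understate an intermediate-selective compound's potency a hundredfold or more.

1. Express tagged DYRK1A Y319E or Y319D from a cold-shock vector in E. coli at 6 °C for 24 hours with 1 mM IPTG. Cold postpones the reaction, while the substitution imitates the tyrosine phosphorylation that seems to precede it. You need both, as cold-grown wild type is unresponsive. Avoid the corresponding Tyr321 mutants, which aggregate.
2. Purify it cold onto beads, omit phosphatase, and verify that ATP raises p-Ser97.
3. At 37 °C, give each analogue dilution 30 minutes, add 0.1 mg/ml BSA for 30 more, and then add 100 µM ATP for two hours.
4. Fit four-parameter logistic curves to (compound − no ATP)/(vehicle − no ATP), and tabulate the Ser97 and peptide IC50 values separately.

The mutant is probably a partial model. Before committing the chemists, test each scaffold's best members on wild type, adding them before cell-free translation.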